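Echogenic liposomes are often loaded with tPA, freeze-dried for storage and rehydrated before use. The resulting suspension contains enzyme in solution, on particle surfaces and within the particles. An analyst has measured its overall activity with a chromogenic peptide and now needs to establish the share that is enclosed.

**Why might the activity gained on lysis give the wrong share?**

That calculation assumes enclosed enzyme is silent. Here it can act on small peptides while still enclosed, so even a loaded preparation may appear to hold nothing.

**Which readings separate the pools?**

Use the protein inhibitor PAI-1, from which enclosed tPA is shielded. Measure initial rates for matched samples that are untreated (A), inhibited (B), lysed (C), and lysed before inhibition (D). Allow five minutes for 0.5% Triton X-100, then five for active PAI-1 at two to four times the molar tPA concentration. Report 100 × B/A as enclosed, beside the background, 100 × D/C. Although B resembles a failed inhibitor control, it is the signal you want.

**What must be verified?**

Confirm that free tPA is nearly silenced, extra inhibitor leaves B unchanged, and D is much smaller than B. Experience differs between labs, so test whether C, adjusted for Triton's effect on free enzyme, clearly exceeds A. If so, put the adjusted C into 100 × [1 − (A − B)/C].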